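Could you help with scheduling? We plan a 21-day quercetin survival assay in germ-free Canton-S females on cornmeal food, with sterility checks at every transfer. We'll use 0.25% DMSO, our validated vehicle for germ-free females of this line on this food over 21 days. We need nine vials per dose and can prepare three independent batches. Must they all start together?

Contamination during staggered runs is the obvious fear, but your checks at each transfer address it. Your schedule also depends on whether these artificially reared animals tolerate the carrier, since such rearing often increases sensitivity. Cultured heartworm larvae, for example, are paralysed by drug levels that host-reared larvae withstand. In flies, 2.5% DMSO can kill germ-free adults despite suiting conventional ones, inflating apparent toxicity.

That trap depends on borrowing a tolerance from different animals. Yours is established for the same germ-free line, food and duration, so you need no time for another pilot.

Stagger the batches as convenient. Put three vials of every dose, including the usual controls, in each batch, and account for batch and vial in the analysis.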